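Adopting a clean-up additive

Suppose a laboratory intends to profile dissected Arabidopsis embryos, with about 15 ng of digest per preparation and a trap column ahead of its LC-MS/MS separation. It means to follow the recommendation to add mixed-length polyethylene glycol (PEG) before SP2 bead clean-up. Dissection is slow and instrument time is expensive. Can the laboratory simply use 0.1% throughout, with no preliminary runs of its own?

The choice of additive is sound, but a short comparison is part of adopting it. Plain SP2 loses identifications from nanogram Arabidopsis digests. With a trap column, adding 0.01–0.1% mixed PEG first lifts both identifications and signal above those of digest that was never cleaned. Near 10 ng, expect 0.1% to give roughly a tenth more identifications than unprocessed material.

Running everything at one dose would reveal neither whether that gain appears on the laboratory's own system nor whether a tenth as much PEG would do. The dose matters because some PEG survives clean-up, and its long-term harmlessness to the instrument cannot be assumed. The comparison proceeds as follows.

1. Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to a total of 2%. Dilute a little tenfold for the lower dose.
2. Divide spare digest in ammonium bicarbonate into replicate 15 ng portions. Using micrograms for convenience would mislead, since at 10 µg PEG improves only signal.
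3. Reserve one set unprocessed. Bring the others to 15 µL with 0, 0.01 or 0.1% PEG. The two doses take 0.75 µL of the diluted and undiluted stock, respectively. Do not extend the series to 1%, where the net gain can vanish.
4. Add 6 µL of 50 µg/µL carboxylate beads, followed by 399 µL acetonitrile.
5. Collect the beads, wash twice with 500 µL acetonitrile, and elute twice with 54 µL of 2% acetonitrile.
6. Bring all samples, including the unprocessed set, to the same final volume with 0.001% PEG 20,000, so that the vial additive cannot account for a difference.
7. Inject through the trap on one gradient, and compare identifications, signal and peak width.

The laboratory should then commit its embryos to the lowest dose that delivers the full benefit with normal peaks.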